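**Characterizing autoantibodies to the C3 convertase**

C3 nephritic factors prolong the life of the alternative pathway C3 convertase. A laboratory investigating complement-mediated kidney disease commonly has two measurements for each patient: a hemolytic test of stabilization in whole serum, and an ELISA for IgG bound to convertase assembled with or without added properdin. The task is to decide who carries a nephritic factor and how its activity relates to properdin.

Three subtypes must be distinguished. Dependent antibodies stabilize only with properdin, independent antibodies stabilize either way, and inhibited antibodies stabilize only without it. The inhibited type appears negative in whole serum, yet often remains ELISA-positive with 2 µg/mL properdin, which is less than blood contains. Persistent binding therefore cannot establish independence. The functional comparison decides the subtype.

1. Replenish C3 by mixing patient serum with an equal volume of normal serum.
2. Prepare the mixture with and without a properdin inhibitor, such as Salp20 at 6.25 µg/mL of undiluted serum.
3. Assemble convertases on rabbit erythrocytes under C5 blockade over a time course, then develop lysis in a second step.
4. Score when control lysis has returned to background, at around 30 and 40 minutes with properdin and 50 and 60 minutes without it.
5. Divide mean lysis at those times by that of matching pooled normal serum in the same run. Set each condition's cutoff at the healthy donors' mean ratio plus three standard deviations. Inspect donors for outliers, because healthy people can carry inhibited activity.
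6. Assign the subtype, and confirm it with purified immunoglobulin in normal and properdin-depleted serum. Compare magnitudes, since purified inhibited antibodies may act weakly in normal serum.
7. Titrate properdin during ELISA convertase assembly, including zero, 0.5–4 µg/mL and preferably higher levels. Subtract each sample's C3b-only signal, normalize to zero properdin, and fit a three-parameter logistic curve.
8. Compare the half-maximal inhibitory concentration (IC50) and its confidence interval with those of functionally typed references. Inhibited antibodies tend to lose half their binding at a few µg/mL, whereas independent antibodies need more.

These IC50 expectations rest on little evidence, so calibrate locally, especially for purified IgG, and settle intermediate results by function. Competition with properdin is an unproven explanation, and the clinical relevance of the inhibited type is unknown.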